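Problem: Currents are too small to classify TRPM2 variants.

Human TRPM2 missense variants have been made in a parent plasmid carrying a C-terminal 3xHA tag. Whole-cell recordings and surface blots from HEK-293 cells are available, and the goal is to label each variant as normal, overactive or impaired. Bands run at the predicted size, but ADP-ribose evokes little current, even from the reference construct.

The usual response is to raise the agonist and express each variant as a percentage of the reference, but here the reference is itself impaired. Triple HA at this end strongly suppresses currents even at 0.6 mM ADP-ribose with 1 µM free calcium, and almost eliminates H2O2 responses. Surface blots miss this because the protein still reaches the membrane.

Repair the parent plasmid by placing a stop codon directly behind the first HA repeat. A single copy gives back most of the channel's function. Sequence to confirm that the other repeats lie beyond the stop, and make the same change in every variant. Adding a flexible linker is an untested alternative.

Support for the repair is limited to calcium imaging and a few recordings, so validate the new parent against untagged TRPM2 and mock transfections. Measure Fura-2 responses to H2O2 and current density (peak current divided by capacitance) at 0.2 and 0.6 mM ADP-ribose, holding pipette calcium constant. Classify the variants only from fresh recordings in the repaired background.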